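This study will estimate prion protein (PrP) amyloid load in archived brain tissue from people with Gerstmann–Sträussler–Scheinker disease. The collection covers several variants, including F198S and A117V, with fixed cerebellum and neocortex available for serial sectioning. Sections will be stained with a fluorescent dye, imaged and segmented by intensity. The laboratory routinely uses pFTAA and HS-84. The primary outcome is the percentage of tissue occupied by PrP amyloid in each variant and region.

Use thioflavin S by default for F198S, and admit an oligothiophene only where it demonstrably labels independently identified cores. In F198S cerebellum, pFTAA and HS-84 can leave amyloid cores nonfluorescent while labelling a periphery that probably contains amyloid-β (Aβ). Segmentation may then omit essentially all of the target and measure another protein, even where tau and freestanding Aβ plaques are absent. Both dyes label A117V neocortical plaques, but that does not validate them elsewhere.

1. For every variant and region, prepare adjacent sections with thioflavin S, each candidate dye, a mid-region PrP antibody and an Aβ antibody. Avoid terminal PrP antibodies, which miss cores. Restrict formic acid retrieval to the immunostained sections.

2. Add known dye-positive tissue to each batch to distinguish unlabelled cores from technical failure.

3. Define cores by thioflavin S and PrP positivity, without consulting the candidate dye. Then record its signal separately for core and rim. Examine Aβ in every donor, including around cores that are themselves Aβ-negative.

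4. Approve a candidate only if it reproduces those cores. Peripheral fluorescence around a dark centre counts as a failure of the dye and does not make the deposit nonamyloid. Investigate such rims by Aβ double labelling.

5. Review every mask against both immunostains and remove Aβ rims. This also applies to thioflavin S, which binds Aβ and can fuse rim and core into one object. Whole cerebellar plaques can cover roughly twenty times the core area, so this boundary matters greatly.

6. Compute load as 100 × confirmed core area / sampled tissue area. Tabulate total PrP-immunopositive area separately, because it includes diffuse, nonamyloid material.

These precautions rest on sparse, qualitative evidence. A difference in filament fold is only a proposed explanation, and rims may be absent from some plaques or donors. Any new dye or tissue preparation will receive its own pilot.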